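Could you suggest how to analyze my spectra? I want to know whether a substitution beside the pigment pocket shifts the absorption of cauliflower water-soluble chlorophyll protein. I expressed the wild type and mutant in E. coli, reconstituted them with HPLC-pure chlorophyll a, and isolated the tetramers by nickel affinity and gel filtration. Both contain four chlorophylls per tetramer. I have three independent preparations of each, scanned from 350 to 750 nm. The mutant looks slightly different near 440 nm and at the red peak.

You can normalize and subtract the spectra you already have.

A blue difference needs extra care when photosystems are extracted from pigmented membranes with detergent. Loose carotenoid can follow two preparations in unequal amounts and imitate a mutation effect at 350–520 nm, so those samples should be compared before and after an additional gentle sucrose gradient. Your protein, however, came from a host that makes no carotenoid, and the only pigment you supplied was pure chlorophyll a. There is no carotenoid to carry over, so that test would only consume sample.

1. Subtract the matching buffer blank from each scan. Check that the baseline is flat near 750 nm and that the blue and red peaks lie within the instrument's linear range.
2. Integrate each corrected spectrum over 550–750 nm to obtain its area, Q.
3. Calculate S(λ) = N × A(λ)/Q, where A is absorbance and N is the chlorophyll count. Use N = 4 for both tetramers.
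4. Average the three scaled spectra for each protein, then subtract wild type from mutant.
5. Subtract the individual wild-type spectra from one another. These traces show how large a feature ordinary preparation differences can produce.
6. Interpret the mutant features that exceed this variation and appear in all three preparations.

A small shift gives neighboring positive and negative lobes of similar area. If the positive lobe lies at the longer wavelength, the mutant band has moved to the red. A central dip with positive wings suggests broadening instead.

Treat the change near 440 nm in the same way. It falls in the Soret band of chlorophyll a, and if it passes the replicate check, you can report it as an effect of the substitution on chlorophyll absorption.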